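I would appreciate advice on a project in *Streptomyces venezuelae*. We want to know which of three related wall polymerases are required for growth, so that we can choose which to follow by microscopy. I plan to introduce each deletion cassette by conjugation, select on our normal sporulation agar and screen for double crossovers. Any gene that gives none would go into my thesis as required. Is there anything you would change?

Your thesis could end up calling a polymerase required when its mutant would grow perfectly well on your agar. Recovering a new deletion and growing an established one are different tests. In the related *Kitasatospora viridifaciens*, walled cells yield no *murG* deletions on routine maltose-yeast extract medium. Select on high-sucrose L-phase medium (LPMA) instead, and you obtain mutants that then sporulate normally on the routine plates.

Your polymerases need not behave like MurG, but checking costs little.

1. Divide each conjugation between your normal agar and LPMA. Make the full recipe, with horse serum, as sucrose by itself might not suffice.
2. Include a deletion of a known dispensable gene, to show that the procedure works on both.
3. Leave candidates on their selection medium until sensitive PCR detects no intact copy.
4. Record confirmed deletions per colony screened for each gene and medium.
5. Grow confirmed mutants beside the parent on normal agar for about a week.

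Make each mutant on whichever medium delivers it, and choose your microscopy targets after that final comparison.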